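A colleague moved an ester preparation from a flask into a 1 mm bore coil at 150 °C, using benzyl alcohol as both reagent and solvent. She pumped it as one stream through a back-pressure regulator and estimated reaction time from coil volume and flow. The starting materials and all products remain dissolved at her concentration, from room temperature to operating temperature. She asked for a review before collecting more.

Her arrangement is appropriate. Hot narrow tubing clogs when a reaction deposits solids, as in ceria synthesis in a similar solvent. There it helps to add water and let it boil, apparently because steam drives the droplets through. Everything in her mixture stays in solution, however, so there is no deposit to clear. Boiling water would only spoil her control of timing and might hydrolyse the ester. She should keep the single stream and regulator, take residence time as volume divided by flow, and check conversion as usual.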